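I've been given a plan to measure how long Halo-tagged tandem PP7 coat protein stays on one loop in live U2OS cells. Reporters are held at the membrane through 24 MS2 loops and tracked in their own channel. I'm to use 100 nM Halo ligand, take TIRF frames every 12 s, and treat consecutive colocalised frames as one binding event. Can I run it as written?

The obvious worry is RNA drifting out of the illuminated layer, but it's anchored and independently visible. I'm less comfortable assuming that matching observations mean an identical history in between. Given time, different histories can converge. Weak and strong T cell receptors look equal overnight because their activation marker climbs to the same plateau.

For me, a loop that kept its protein and a loop that swapped it would give the same picture. I'd count separate visits as one, miss many others, and overstate the stability of the tether.

And swapping is what happens here. The nanomolar affinity suggests minutes, yet cellular visits average about 3.6 s, with repeated reoccupation. So I'll rewrite the plan: about 1 nM ligand for sparse labelling, 100 ms exposures every 0.3 s, and minimal gap bridging. I'll check that dwell holds steady across laser powers and falls with a weaker loop. If both hold and the RNA remains visible, I'll score each disappearance as dissociation.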